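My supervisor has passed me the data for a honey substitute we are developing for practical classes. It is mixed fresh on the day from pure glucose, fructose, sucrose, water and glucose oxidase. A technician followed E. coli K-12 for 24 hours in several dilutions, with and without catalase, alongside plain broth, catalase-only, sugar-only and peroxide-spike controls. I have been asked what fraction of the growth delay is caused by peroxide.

The ingredient list contains no methylglyoxal (MGO), and a fresh, unheated mixture of pure sugars should not hold a meaningful amount. That settles my approach. With manuka I would need matched MGO controls, because catalase can ease MGO inhibition too and make peroxide look more important than it is. Here there is no such inhibition to ease, so straightforward subtraction is appropriate.

I will first confirm that the catalase cleared the spike and did not disturb growth on its own. Then I will read off when each culture reaches 10% of the untreated maximum blank-corrected OD. Subtracting the corresponding time for broth, with or without catalase as appropriate, gives the delay.

At each dilution, the peroxide fraction is the delay without catalase minus the delay with it, divided by the delay without it. Cultures that never reach the threshold go down as over 24 hours, with no fraction calculated. I will compare any leftover delay with the sugar-only wells and check the pH, since glucose oxidase also generates acid. No extra plate is needed.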